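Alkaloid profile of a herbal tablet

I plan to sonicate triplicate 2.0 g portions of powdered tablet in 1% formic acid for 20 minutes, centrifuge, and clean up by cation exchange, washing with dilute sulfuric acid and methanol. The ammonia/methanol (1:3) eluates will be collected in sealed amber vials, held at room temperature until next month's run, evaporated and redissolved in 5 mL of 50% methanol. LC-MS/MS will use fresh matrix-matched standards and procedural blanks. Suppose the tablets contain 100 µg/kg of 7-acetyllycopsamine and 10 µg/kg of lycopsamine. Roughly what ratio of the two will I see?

The instrument responds to what is in the vial at injection, at m/z 342 for acetyllycopsamine and 300 for lycopsamine. So I ask whether I could see lycopsamine even if the tablets contained none. Fragmentation of the acetyl compound in the source is no real worry, because any such signal would appear at the acetyl compound's retention time.

Storage is different. Lycopsamine is exactly what remains when the 7-acetate is removed, and I would be leaving that ester in concentrated ammonia and methanol for weeks at room temperature. These are standard deacetylating conditions, typically working over hours to days. Converting only a tenth would nearly double the lycopsamine, and I expect far more. Amber glass won't help, and neither fresh standards nor blanks would reveal the change.

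Allowing for molecular weight, complete conversion adds about 88 µg/kg, giving nearly 100 µg/kg lycopsamine, although cleavage of the more hindered remaining ester could lower that.

I therefore expect the true 10:1 ratio to invert, with mostly lycopsamine and little or no acetyllycopsamine, plausibly below 1:10. To preserve it, I would evaporate the eluates immediately, freeze the residues and redissolve them just before the run, carrying an acetyllycopsamine-only spike through to check for conversion.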